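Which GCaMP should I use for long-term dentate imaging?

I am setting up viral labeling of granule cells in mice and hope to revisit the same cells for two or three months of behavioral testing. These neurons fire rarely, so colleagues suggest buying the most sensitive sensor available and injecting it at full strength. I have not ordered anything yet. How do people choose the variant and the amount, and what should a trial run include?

Choose GCaMP6f at the lowest dose you can work with. In this cell type, seizure risk matters more than sensitivity.

Your colleagues' advice would catch more small events, but heavily expressed slow sensors such as GCaMP6s and jGCaMP8s can make mice epileptic. Granule cells normally restrict the flow of excitation into the hippocampus. GCaMP6s makes them more excitable, possibly through calcium buffering. GCaMP6f delivered the same way seldom produces seizures.

The timing makes this easy to overlook. Generalized seizures tend to bunch around weeks six to eight after injection and then largely fade, so mice can seem fine at both ends of an experiment. With implanted fibers, they may begin at weeks two to four.

Here is how to run the trial and what follows it.

1. Inject a dilution series, fit your real implant, and keep the animals as long as the real experiment. Select the weakest dose with usable signals. If a slow sensor is unavoidable, include something near a fiftyfold dilution of a 10^13 vg/mL stock, although adequate imaging there is not assured.
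2. Test the exact construct. Neither a synapsin promoter nor Cre dependence ensures safety.
3. Collect 24–48 hours of EEG, EMG and video each week from these mice and from GFP controls.
4. Measure power at 19–23 Hz using 5-second windows with a 2-second step. Mark excursions beyond 2–3 standard deviations and review them visually.
5. Look through population fluorescence for giant events that creep up, surge, stay high and fall. Finding none cannot substitute for EEG, since you image so little of the day.
6. State which animals were affected and analyze them apart. Image untrained mice equally long after injection, because growing excitability can pass for learning.

This advice rests on limited evidence. Even some transgenic GCaMP6f lines show epileptiform activity, so monitor whichever preparation you choose.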